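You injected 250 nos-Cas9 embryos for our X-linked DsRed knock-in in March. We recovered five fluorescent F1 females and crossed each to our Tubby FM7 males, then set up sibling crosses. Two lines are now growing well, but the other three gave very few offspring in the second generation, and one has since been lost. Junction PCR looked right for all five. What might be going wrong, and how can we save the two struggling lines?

Most likely the knock-in males in those lines are poorly fertile or viable. Your first cross produces no FM7 sons, so the sibling crosses would have depended on knock-in males if you chose fluorescent brothers.

Cross every fluorescent Bar female you can spare, preferably virgin, to fresh FM7 stock males now. Use yeasted vials at 25°C, transfer every three days, and repeat each generation. If only fluorescent males remain, try them with FM7 virgins.

With two healthy lines, the intended insertion is probably tolerated, so I'd consider these causes:

1. A second mutation on the X, possibly off-target, is likeliest. Count fluorescent sons and test five to ten singly with wild-type virgins. Missing or sterile males implicate that X. Outcross through females without the balancer for several generations, following DsRed, then rebalance.
2. The insertion may include plasmid backbone or tandem copies, which can affect males similarly and still pass junction PCR. Run backbone PCR and sequence across the whole insertion, dropping any faulty lines.
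3. The crosses may simply have been weak. If males test fertile and the backcross thrives, just expand with more parents.

Sequence the healthy lines too, in case they are healthy because their edit is incomplete. If both are correct, they are enough for most purposes, particularly if they came from different injected founders.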